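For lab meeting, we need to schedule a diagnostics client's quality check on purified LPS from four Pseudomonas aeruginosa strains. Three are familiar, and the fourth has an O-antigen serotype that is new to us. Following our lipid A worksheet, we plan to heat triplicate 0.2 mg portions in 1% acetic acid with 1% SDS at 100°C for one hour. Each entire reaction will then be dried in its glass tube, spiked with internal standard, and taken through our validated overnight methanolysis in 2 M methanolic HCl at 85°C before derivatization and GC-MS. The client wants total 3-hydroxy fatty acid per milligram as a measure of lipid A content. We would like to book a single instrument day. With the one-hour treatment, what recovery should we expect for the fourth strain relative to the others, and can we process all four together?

The main concern is that an unfamiliar LPS might release its lipid A more slowly in mild acid. Cleavage occurs at the Kdo linkage, far from the O-antigen, although a different polysaccharide could alter aggregation and access. SDS should reduce that effect.

More decisively, incomplete cleavage lowers recovery only if the released lipid A is then separated from the remainder. Here the entire reaction is dried in its tube. Overnight methanolysis releases both ester-linked and amide-linked 3-hydroxy fatty acids, whether they arrive in free lipid A or intact LPS.

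An unusually labile LPS could instead shed some acyl chains during the hour. Those also stay in the tube, since free 3-hydroxydecanoic and 3-hydroxydodecanoic acids have little volatility under ordinary drying, and they become the same methyl esters. Destruction by dilute acetic acid should be negligible beside any caused by the much harsher methanolysis.

SDS is carried forward too and can yield dodecanol, but every tube receives the same amount and methanolic HCl is in large excess, so there is little reason for it to penalize one strain. Finally, a longer or more abundant O-antigen could lower the fourth strain's 3-hydroxy fatty acid per milligram. That would reflect a real difference in lipid A content by mass, which is what the client wants measured.

The fourth strain should therefore show essentially the same analytical recovery as the other three, even if its content differs. Confidence is high, because the measurement does not depend on how far the one-hour cleavage proceeds. Process all four together as planned and book the single instrument day.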